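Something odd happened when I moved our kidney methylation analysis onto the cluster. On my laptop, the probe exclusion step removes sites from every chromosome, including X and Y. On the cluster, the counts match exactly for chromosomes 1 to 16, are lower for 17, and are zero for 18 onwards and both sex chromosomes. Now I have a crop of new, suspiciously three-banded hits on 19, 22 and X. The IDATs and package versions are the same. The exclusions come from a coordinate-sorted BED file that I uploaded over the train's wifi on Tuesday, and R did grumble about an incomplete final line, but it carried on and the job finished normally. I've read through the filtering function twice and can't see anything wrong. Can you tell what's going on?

Your BED file was almost certainly truncated during the upload, partway through chromosome 17. Because it is sorted by coordinate, everything before the break was excluded correctly and everything after it was missed. The incomplete final line is where the transfer stopped, and R simply read what was there. Your filtering function is probably fine.

The new hits are then probes that should have been removed. Three bands usually reflect the three genotypes of a SNP at the CpG or extension base, although on X you would expect only two in males.

To confirm, run wc -l and md5sum on both copies of the file (md5 on a Mac), and look at the cluster copy with tail. I'd expect it to be shorter and to end in a partial chromosome 17 record. If the checksums do match, print the path the job actually reads, in case it points to another damaged copy, and tabulate the chromosomes immediately after import.

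Upload it again with rsync over a stable connection, verify the checksum, and check anything else you sent on Tuesday. Then rerun from the exclusion step, clearing any cached objects first. Just deleting the odd hits isn't enough, since the extra probes also affected any later normalization, surrogate variables, variance moderation and FDR correction. The exclusion counts should now match your laptop on every chromosome, and those hits should disappear. If any remain, check them against dbSNP for variants your list doesn't cover.

For future runs, have the script stop unless the file's checksum matches the expected value, which takes one line with tools::md5sum and stopifnot.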